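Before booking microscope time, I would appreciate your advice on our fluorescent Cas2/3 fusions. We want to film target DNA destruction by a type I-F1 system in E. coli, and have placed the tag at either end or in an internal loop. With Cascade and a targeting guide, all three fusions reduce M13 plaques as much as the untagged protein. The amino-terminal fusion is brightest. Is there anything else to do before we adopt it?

What stands out is that your only functional check pairs M13 with type I-F1 Cascade. That complex can suppress this phage by itself, so a tag that ruined Cas2/3 could pass unnoticed. You might end up filming a protein that never cuts.

Validate the fusions by challenging the cells with a multicopy plasmid containing a perfect, full-length protospacer and PAM. Run the untagged strain alongside them, together with one that has Cascade and guide but lacks Cas2/3. Transform separate aliquots with a non-target plasmid, and spread dilutions on inducing plates that select for every plasmid. For each strain, divide the non-target yield by the target yield, both in colonies per microgram. Do this independently at least three times.

Expect some loss of target transformants even without Cas2/3. A fusion that merely reproduces that loss has shown no activity of its own. Provided the two controls are separated well beyond experimental variation, choose a fusion that approaches the untagged protein, even if it is dimmer. Then verify ATP-dependent target degradation with the purified fusion and Cascade.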